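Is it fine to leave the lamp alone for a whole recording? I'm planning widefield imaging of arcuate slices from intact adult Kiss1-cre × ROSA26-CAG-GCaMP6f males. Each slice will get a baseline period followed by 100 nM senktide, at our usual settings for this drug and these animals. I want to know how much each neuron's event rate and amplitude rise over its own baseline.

Yes, leave it alone. The time to think about different lamp settings with this cross is when you compare gonadectomized animals with intact ones. After gonadectomy, arcuate kisspeptin neurons have severalfold more resting fluorescence in widefield slice recordings and react more strongly to senktide, so light that suits the intact group could clip their peaks. Even then, any adjustment is made between slices, before recording starts.

Your males are all intact, and each neuron is being compared with itself a few minutes earlier. Gonadal status is identical on both sides of that comparison, so there is no group difference in starting brightness to accommodate. The brightening that senktide produces is your signal. Turning the lamp down partway through would rescale it and make your earlier baseline useless as a reference.

Subtract background, take F0 from quiet frames before the drug, and express the trace as (F − F0)/F0. Use your usual illumination, exposure and gain from the first frame to the last.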